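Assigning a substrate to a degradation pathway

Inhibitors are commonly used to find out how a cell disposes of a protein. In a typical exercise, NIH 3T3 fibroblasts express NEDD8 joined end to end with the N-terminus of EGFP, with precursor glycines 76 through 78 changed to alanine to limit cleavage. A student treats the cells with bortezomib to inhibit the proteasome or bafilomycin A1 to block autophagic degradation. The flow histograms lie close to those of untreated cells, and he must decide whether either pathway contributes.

Neither pathway can be excluded. In mammalian cells, GFP placed directly after NEDD8 emits very little light, so cytometry misses most of the accumulation that inhibitors cause. The essential correction is to separate the domains with an eight-residue spacer, retaining the alanine substitutions. A lysine in the spacer is no reason to omit it.

Support for this design comes from a single spacer in one cell line, so the student should validate it in his fibroblasts.

1. Treat with 10 µM MLN7243 for two to three hours. Inhibiting ubiquitin E1 gives more accumulation than blocking either pathway alone.

2. Split treated and untreated samples between cytometry and a GFP blot in the linear range. The fusion runs near 36 kDa and free GFP near 28 kDa.

3. Divide the treatment-induced change in mean fluorescence by the change in band intensity. Reject the spacer if this ratio is severalfold below that of a reliably fluorescent, destabilized GFP blotted alongside.

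4. Verify a short half-life by blotting a cycloheximide chase.

He can then repeat the inhibitor panel, confirming negative results by blot, especially with bafilomycin.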